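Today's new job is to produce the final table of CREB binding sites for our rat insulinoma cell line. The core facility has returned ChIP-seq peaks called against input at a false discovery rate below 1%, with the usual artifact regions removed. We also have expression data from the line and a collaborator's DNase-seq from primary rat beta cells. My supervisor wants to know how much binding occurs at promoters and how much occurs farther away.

Counting every peak would probably exaggerate distal binding. CREB occupies open DNA, yet even at this threshold a quarter or more of calls can fall in closed chromatin. Those are mostly distal and seldom validate. Primary beta cells are close enough to supply my map, so I will keep a peak only if its strongest 250 bp directly overlaps one of their DNase-sensitive regions, and then count. This will cost some real sites. Evidence on how many is thin, so I will save the rejects and test a random dozen by ChIP-qPCR alongside retained peaks.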